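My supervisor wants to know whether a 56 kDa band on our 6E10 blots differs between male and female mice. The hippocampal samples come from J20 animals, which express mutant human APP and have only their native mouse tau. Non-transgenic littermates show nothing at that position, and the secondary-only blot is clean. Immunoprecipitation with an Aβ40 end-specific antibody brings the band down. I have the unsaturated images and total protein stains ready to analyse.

Do I need to borrow tau-only transgenic tissue first? That matters when a model expresses both human APP and human tau, because a roughly 55 kDa 6E10 band can occur without human APP, perhaps from binding to tau. Our J20 mice make only mouse tau, which their blank littermates also make. There is no tau transgene to account for, so the existing controls will serve. I can go straight to densitometry, correct each lane for loading and compare males with females as planned.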